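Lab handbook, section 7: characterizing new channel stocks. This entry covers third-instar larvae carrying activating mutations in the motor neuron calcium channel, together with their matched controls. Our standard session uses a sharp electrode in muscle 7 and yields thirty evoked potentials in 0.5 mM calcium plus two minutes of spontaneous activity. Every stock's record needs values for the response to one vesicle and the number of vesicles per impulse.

1. Average the evoked potentials to get V, but do not divide by minis. In these stocks, minis can remain oversized even in tetrodotoxin or zero calcium, probably through multivesicular release.
2. Find each genotype's own calcium level for about 80% failures, beginning near 0.14 mM without tetrodotoxin. Successes are then mostly single vesicles. One shared concentration can leave mutants releasing several.
3. Gather about 100 successes at the expected latency, stimulating well above threshold so that missed excitation cannot mimic failed release.
4. Read q from the center of the first nonzero histogram peak, because doubles inflate the mean.
5. Enter m = V/[q(1 − V/D)], where D is reversal minus resting potential, to allow for nonlinear summation. Confirm similar resting potential and input resistance across salines, since both affect amplitude.
6. Reduce calcium again. A true single-vesicle peak stays in place. The mean response including failures, divided by ln(trials/failures), should also approximate q.
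7. Repeat for every stock, because support for a normal q comes from just one mutant. Where minis match the first peak, the ordinary ratio is adequate.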